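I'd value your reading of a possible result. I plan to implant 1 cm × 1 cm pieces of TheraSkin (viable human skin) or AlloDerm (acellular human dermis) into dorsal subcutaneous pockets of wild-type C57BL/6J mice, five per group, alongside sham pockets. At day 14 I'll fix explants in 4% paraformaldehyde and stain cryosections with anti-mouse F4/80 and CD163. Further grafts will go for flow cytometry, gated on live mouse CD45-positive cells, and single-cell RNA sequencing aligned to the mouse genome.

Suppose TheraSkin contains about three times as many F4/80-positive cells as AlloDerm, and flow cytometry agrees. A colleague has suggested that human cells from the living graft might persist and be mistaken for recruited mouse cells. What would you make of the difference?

The colleague's suggestion requires human cells both to persist and to carry the labels being counted. Some persistence is possible, since TheraSkin contains viable cells, although an immunocompetent mouse should be rejecting them by day 14. To explain a threefold difference, however, they would have to make up about two thirds of the F4/80-positive cells in the graft.

That is very unlikely. The standard anti-mouse F4/80 antibodies are not expected to label human keratinocytes or fibroblasts, and human macrophages are not characteristically positive for the human counterpart. Flow cytometry adds a separate barrier, because anti-mouse CD45 does not recognise human CD45. Dying human cells or skin autofluorescence could add background in sections, but would not reproduce the result in a live, mouse CD45-positive gate. Some CD163 antibodies do cross species, and some human reads can align to the mouse genome, but neither affects the F4/80 count. Aligning to a combined human and mouse reference would readily identify any surviving donor cells.

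The more relevant limit concerns why the mouse cells accumulate. TheraSkin presents foreign cells, cellular debris and epidermis, whereas AlloDerm has been stripped of cells and has a differently processed matrix. A response to that xenogeneic material could readily produce a threefold difference. Sham pockets control for surgery but cannot separate this response from any beneficial action of living cells, and CD163 staining alone would not do so either.

The difference is best read as real: TheraSkin holds about three times as many host F4/80-positive cells, most likely predominantly macrophages, as AlloDerm at day 14. Mistaken human cells are not a credible explanation. The result shows greater host macrophage accumulation in this xenograft setting, without by itself establishing that viability causes it or that it predicts better healing in patients.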